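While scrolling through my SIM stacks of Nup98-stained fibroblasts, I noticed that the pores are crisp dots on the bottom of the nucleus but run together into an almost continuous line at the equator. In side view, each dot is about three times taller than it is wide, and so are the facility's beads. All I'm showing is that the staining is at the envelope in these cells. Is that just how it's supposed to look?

Yes, that's how it should look. 3D SIM resolves about 100 to 120 nm laterally but only about 300 nm axially, so anything pore-sized appears roughly three times taller than it is wide. The matching beads confirm that the elongation comes from the optics.

It also explains the line. At the bottom of the nucleus, the envelope lies flat and the pores sit side by side, where your resolution is best. At the equator it runs vertically, so pores at different heights blur together. That rim is the classic appearance of envelope staining, and your existing stacks should be all you need.

For the figure, I would do the following:

1. Show a single equatorial slice, merged with a DNA stain if you have one. Avoid projecting the whole stack, which makes the top and bottom pores appear to be inside the nucleus.
2. Add a basal slice from the same nucleus, with an enlarged inset to show individual dots.
3. If you want a graph, draw a line about ten pixels wide across the equatorial slice and use Plot Profile in Fiji. Nup98 should peak at both edges.

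Don't worry if you also see some signal inside the nucleus, since Nup98 is mobile and has a normal nucleoplasmic pool.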